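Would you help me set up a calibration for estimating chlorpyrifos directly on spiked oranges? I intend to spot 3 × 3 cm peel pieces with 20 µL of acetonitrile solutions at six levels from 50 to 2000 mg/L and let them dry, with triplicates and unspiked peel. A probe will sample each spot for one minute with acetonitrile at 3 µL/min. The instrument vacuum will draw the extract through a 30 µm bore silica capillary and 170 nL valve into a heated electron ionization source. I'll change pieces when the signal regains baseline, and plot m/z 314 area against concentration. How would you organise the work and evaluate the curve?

Run three randomised blocks, each containing all six levels and unspiked peel, keeping spot size, drying time and probe position constant. Integrate each complete m/z 314 signal, confirm identity with 316 and 197, and plot blank-corrected area against concentration (1–40 µg deposited). Fit a line, weighting by 1/x if scatter grows with level. Judge it by residuals, replicate precision and back-calculated values, aiming for roughly 20%, and estimate the detection limit from low-level scatter.

Randomising separates drift from concentration, and waiting for baseline limits carryover. The probe recovers only part of each deposit, but calibrating on peel builds that fraction into the slope, so the curve suits similarly spiked oranges.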